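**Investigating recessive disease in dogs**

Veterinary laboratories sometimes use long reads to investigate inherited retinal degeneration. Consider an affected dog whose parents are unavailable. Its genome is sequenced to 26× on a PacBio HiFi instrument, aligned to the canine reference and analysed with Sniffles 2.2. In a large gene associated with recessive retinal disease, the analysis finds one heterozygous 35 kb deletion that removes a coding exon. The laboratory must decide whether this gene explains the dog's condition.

The customary approach is to count damaging calls and move on if there is only one. Its weakness is that default Sniffles can describe one deletion accurately while dropping a larger one on the other allele. For candidates over 50 kb, the program divides central depth by flanking depth and rejects deletions above about 0.66. Because a heterozygous deletion is expected at 0.5, modest unevenness can remove a true call. The genotype therefore remains undetermined until the following work is done.

The essential step is to examine depth independently of the calls. Plot it in bins across the gene and a few megabases on either side, using normal regions to find a width that separates real shifts from scatter. Then apply this formula:

copy number = 2 × local depth / diploid baseline depth

In this dog, plateaus near 13×, 39× and 52× would suggest a heterozygous deletion, duplication and triplication, respectively.

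Second, repeat the calling with `--long-del-coverage 1.5 --long-dup-coverage 1.1` and compare the outputs. This can restore a rejected deletion, but the thresholds are lenient, so verify additions against depth and junction reads.

Third, evaluate large gains from depth or optical genome mapping. Even an obvious plateau may go uncalled after tuning and realignment, or be overlapped by a call many times too long. A call is acceptable only when its boundaries coincide with the steps in depth.

Fourth, establish that any two variants lie on opposite alleles. Dosage assays cannot show this. Where reads fail to link them, use optical mapping at over 100× with a molecule N50 above 230 kb, while taking exact breakpoints from sequence.

The dog can be reported as having a single heterozygous deletion only when the other exons have normal dosage and neither relaxed nor small-variant calling reveals a credible second variant. Experience with this problem is limited and comes from human Nanopore data. The filter belongs to the software, but its effect on a HiFi pipeline should be checked with known positives.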